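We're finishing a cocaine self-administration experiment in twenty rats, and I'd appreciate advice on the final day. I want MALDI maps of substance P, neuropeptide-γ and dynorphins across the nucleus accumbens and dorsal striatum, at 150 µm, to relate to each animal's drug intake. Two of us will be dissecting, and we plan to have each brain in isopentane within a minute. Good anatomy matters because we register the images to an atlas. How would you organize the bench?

Put a conductive heat stabilizer between the dissection board and the isopentane. Your speed alone won't save these peptides, because the enzymes that degrade them survive freezing. Without heating, you could lose half or more of the signal for many targets and miss neuropeptide-γ altogether.

One of you should dissect while the other keeps the instrument ready at 95 °C and times the interval from decapitation. Choose a delay you can always meet, one minute at most. Seal the whole fresh brain in the holder under vacuum and run the structure-preserving setting for fresh tissue to completion. The brain can then be frozen and moved to −80 °C.

You will see modest top-to-bottom flattening, some dryness and occasional little gaps, but the regions should remain easy to outline at 150 µm.

Rehearse on spare rats, freezing some brains directly, since the gain for any given peptide is not well established. Compare the ratio of substance P(1–9) to full-length substance P region by region. Proceed once heating gives you more full-length peptide together with less fragment.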